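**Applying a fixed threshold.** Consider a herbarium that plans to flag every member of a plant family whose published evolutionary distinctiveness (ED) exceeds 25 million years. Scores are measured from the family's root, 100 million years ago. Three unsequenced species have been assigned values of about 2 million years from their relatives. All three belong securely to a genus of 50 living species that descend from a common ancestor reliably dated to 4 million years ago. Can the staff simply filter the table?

An imputed score matters when its error could carry a species across the cutoff. Some ways of imputing run high and others low, and findings vary among laboratories, so the thing to check in any particular group is whether such a crossing is plausible.

In this family, the size and age of the genus settle the matter. ED is the sum of L/n along the path from root to tip, where L is a branch's length and n is its number of descendant species. Branches within the genus can contribute at most 4 million years to any member. The remaining 96 million years of the path are shared among at least 50 species, and so contribute less than 2 million. Wherever the three unsequenced plants fall within their genus, none can score as much as 6 million years, far short of 25.

Building new trees to place them would therefore leave all three off the list. The staff should filter the published table at 25 million years and flag the species that pass.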